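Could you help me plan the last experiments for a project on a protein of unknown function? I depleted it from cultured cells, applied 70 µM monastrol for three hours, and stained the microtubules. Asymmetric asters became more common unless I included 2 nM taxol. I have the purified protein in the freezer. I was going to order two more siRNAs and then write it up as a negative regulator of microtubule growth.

Spend the effort on finding out which way the protein acts. Cells lacking an assembly factor can show exactly your phenotype, including the rescue, so further siRNAs could reproduce it perfectly while your conclusion remained backwards.

First, put depleted and control cultures on ice for an hour. Fix samples before and at intervals after adding warm medium, and measure prometaphase spindle volumes. A lag after depletion suggests that your protein aids assembly.

Next, thaw the protein and mix it at 1 µM with 1 mM GTP and 2.5–5 µM tubulin at 37 °C, at a concentration where buffer and BSA controls stay unassembled. Read absorbance at 340 nm and verify filaments microscopically. Look for inhibition at a higher tubulin concentration, where controls do polymerise. Also ask whether the protein keeps polymer pelletable after 30 minutes of cold.

Name its role once cells and biochemistry concur, and reserve statements about tip speed until you have tracked EB3. Reports conflict, and nobody knows how often the standard inference fails, so let these tests decide for your protein.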